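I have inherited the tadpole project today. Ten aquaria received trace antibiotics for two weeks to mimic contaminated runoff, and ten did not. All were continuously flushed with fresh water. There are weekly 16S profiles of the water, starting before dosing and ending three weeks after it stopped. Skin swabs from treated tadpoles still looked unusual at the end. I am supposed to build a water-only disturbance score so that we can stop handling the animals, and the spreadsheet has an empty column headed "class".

My first impulse is to copy the skin result into that column. But skin holds an attached community, whereas the water keeps being replaced. Its shift might disappear within a week, and I would be teaching the score to call ordinary water disturbed. At this dose, the first exposure week might show little as well.

I need the water to justify its own labels. I'll hold back three aquaria per group, equalise read depth and compute Bray–Curtis distances for the others. For each week, I'll run PERMANOVA by aquarium against that week's controls, then see whether between-group distances exceed control-to-control and baseline distances.

Controls and baselines go in as undisturbed. The last exposure day goes in as disturbed if confirmed. Flushing weeks get "no detectable disturbance" unless they still diverge, and unclear weeks stay out. Dosing history gets its own column.

I'm borrowing thinly supported timings from fish, so I'll check whether held-back scores actually rise and fall. I should also warn the team that water may not replace swabs for judging the tadpoles' recovery.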